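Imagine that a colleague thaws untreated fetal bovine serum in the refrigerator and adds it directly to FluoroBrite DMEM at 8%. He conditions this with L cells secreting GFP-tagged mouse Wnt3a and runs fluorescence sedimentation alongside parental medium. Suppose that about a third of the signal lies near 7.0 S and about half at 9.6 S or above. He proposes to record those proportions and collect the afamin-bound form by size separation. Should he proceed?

Yes, his reading and his plan are sound. A small afamin peak raises a concern about serum preparation when the serum has been preheated at 56 °C, which reduces that complex. His serum went straight from a cold thaw into the medium, so that explanation does not apply. A third in the complex and half in large assemblies is the ordinary outcome with unheated serum, and those assemblies are capable of signaling. He should record the proportions as measured and go ahead with collecting the afamin-bound fraction.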